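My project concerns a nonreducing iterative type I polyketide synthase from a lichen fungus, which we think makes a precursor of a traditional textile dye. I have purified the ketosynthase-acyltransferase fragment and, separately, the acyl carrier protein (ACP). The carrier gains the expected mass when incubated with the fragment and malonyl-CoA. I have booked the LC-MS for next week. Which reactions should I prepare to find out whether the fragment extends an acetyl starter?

Prepare two matched sets, one with your lichen ACP and one with *E. coli* holo-ACP. Your mass shift shows that the carrier holds malonate, but an ACP cut from its synthase can do that and still fail with an active ketosynthase. A type II carrier, which normally works untethered, may succeed where adjusting boundaries or conditions would not. Support for this comes from a single avian enzyme, and many excised ACPs work well, so for a fungus it is simply cheap insurance.

Use mass spectrometry to match holo concentrations, confirm loading of each carrier and verify acetyl priming of the ketosynthase. If acetyl-CoA does not prime it, prepare acetyl-ACP from apo-ACP using Sfp transferase.

Incubate 100 µM carrier, 5 µM fragment and 50 µM each of acetyl-CoA and malonyl-CoA for three hours at room temperature and pH 7.5. Include cerulenin and catalytic cysteine-to-alanine controls. Search for both bound and released products, including longer chains, since nonreducing enzymes may run past the diketide.

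Ketosynthase-dependent product with either carrier answers your question. If both fail, question the fragment as well and assay the whole synthase.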